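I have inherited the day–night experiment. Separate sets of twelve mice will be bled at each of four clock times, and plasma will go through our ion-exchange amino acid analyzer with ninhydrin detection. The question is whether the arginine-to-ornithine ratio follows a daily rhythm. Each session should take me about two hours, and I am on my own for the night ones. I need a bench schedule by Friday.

My first instinct is to ice the tubes and do one spin per session. But the first mouse's blood would wait two hours, which can take arginine from around 100 µM to less than 20 and drive ornithine past 150 µM. Arginase is the likely culprit, and neither cold nor tidy bleeding guarantees protection. The analyzer will faithfully measure whatever remains. If I work more slowly at night, I could even manufacture a rhythm.

So I will space the mice out and keep a centrifuge at my elbow. For each one, I will draw into EDTA, spin straight away, snap-freeze the plasma, and log the minutes taken. Everything goes to −80°C. Plasma has its own arginase, so protein precipitation must follow thawing promptly.

Could I just correct for waiting time? No, because tubes change unevenly, and the evidence is too thin to supply a time course. Before allowing any wait, I would divide blood from several mice per session, compare immediate spinning with the longest hold, and require a difference much smaller than the rhythm I am seeking.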